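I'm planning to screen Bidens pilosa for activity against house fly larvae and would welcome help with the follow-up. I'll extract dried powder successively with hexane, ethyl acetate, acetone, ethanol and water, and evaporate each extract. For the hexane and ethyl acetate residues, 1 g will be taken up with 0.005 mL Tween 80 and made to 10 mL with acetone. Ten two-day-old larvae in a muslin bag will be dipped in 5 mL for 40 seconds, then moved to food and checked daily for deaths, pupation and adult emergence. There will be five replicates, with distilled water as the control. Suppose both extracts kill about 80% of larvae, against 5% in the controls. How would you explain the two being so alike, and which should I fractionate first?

A dip exposes larvae to the solvent as well as the extract. Making 1 g up to 10 mL with acetone gives a liquid that is roughly 90% acetone, with no dilution into water. A few percent would probably be tolerated, but nearly neat acetone strips cuticular lipids, penetrates and dehydrates. Forty seconds of immersion, prolonged by wet muslin, could kill many two-day-old larvae, and a water control cannot reveal that.

The leading explanation for the matching 80% is therefore the shared solvent. Both extracts might contain active compounds, but these results would not tell you how much they contribute, so I would fractionate neither yet.

First dip larvae in acetone with 0.05% Tween 80, handled identically. Then retest the extracts in a tolerated vehicle, such as an aqueous emulsion with a few percent acetone, or apply them to food and let the solvent evaporate. Use several concentrations and a matched vehicle control. Fractionate whichever gives dose-dependent mortality above that control with the lower LC50.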